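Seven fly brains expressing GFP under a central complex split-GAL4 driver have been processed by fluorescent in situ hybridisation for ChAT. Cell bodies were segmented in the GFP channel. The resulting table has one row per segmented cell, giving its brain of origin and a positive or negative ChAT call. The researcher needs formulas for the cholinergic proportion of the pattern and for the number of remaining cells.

Every ChAT call belongs to a cell already identified by GFP in the same brain. Had the cholinergic count come from separate flip-out flies, it could have included cells outside the parent pattern, inflating the proportion and shrinking the remainder. Here such cells never receive a row, so ordinary division and subtraction apply.

Suppose that a brain contributes N rows. Give each row the value 1 if it is ChAT-positive and 0 otherwise, and call the sum of these values C. Each cell contributes exactly once to N and at most once to C, so the C cells are a subset of the N cells by construction.

The cholinergic proportion is the mean of these values, f = C/N. The remainder is the number of zeros, R = N − C, and each zero corresponds to an identifiable GFP cell without detected ChAT transcript.

Calculate f and R separately for each brain. Because animals are the independent replicates, report the mean and standard deviation across the seven brains, together with the genotype and the threshold for a positive call.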